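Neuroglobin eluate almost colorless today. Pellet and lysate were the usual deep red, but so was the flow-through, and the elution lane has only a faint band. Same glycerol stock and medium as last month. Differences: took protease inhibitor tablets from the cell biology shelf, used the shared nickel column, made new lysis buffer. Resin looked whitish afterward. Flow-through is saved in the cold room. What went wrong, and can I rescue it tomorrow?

Most likely EDTA in the inhibitor tablets stripped the nickel, which explains the white resin. Your red flow-through should be rescuable. Check the tablet label, then the new buffer for EDTA, low pH or excess imidazole. If both are fine, the last user probably left the column stripped.

1. Use fresh resin, or wash the column with water, recharge with one volume of 100 mM nickel sulfate, rinse and equilibrate. It should be blue-green again.
2. Remove the EDTA before reloading. Desalt the flow-through, or dialyze against three changes of 50 volumes, about two hours each. Use 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 8. Start tonight if you can.
3. Spin out any precipitate and mix 1 mL with 50 µL of charged resin for 15 minutes. Red beads mean binding is restored.
4. Load the rest slowly, wash with 20 mM imidazole and elute with 250 mM, keeping every fraction.

If you can borrow EDTA-tolerant nickel resin, you can load directly. If the test beads stay blue and the liquid stays red, recheck the pH, then fall back on anion exchange after dialysis into low salt. Use EDTA-free tablets or PMSF next time.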